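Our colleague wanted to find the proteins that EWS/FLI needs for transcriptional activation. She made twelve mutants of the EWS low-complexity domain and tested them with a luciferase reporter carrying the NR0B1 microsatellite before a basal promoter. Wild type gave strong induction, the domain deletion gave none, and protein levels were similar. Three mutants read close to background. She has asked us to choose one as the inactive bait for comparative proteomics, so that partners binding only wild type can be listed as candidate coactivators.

A hasty choice could give her an "inactive" bait that still activates many genes. Coactivators that it retains would bind both baits and drop off her list. A mutant can look nearly dead on an isolated repeat, match wild type when that repeat sits in its native promoter, and have partial activity at endogenous genes. Her good controls cannot reveal this, because wild type works in either setting.

Before choosing, she should do the following.

1. Clone about 1.6 kb of the native NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. This is the essential addition.
2. Keep the isolated reporter, confirm that both carry the same repeat allele, and make a repeat-free version of each.
3. Run all twelve mutants on both designs with wild type, empty vector and the domain deletion, at comparable protein levels.
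4. For each reporter, divide firefly/Renilla by the empty-vector ratio to obtain F. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Set the inactive range from replicate variation in the domain deletion, and never average across reporters.
5. Call mutants active if both designs respond, context-dependent if only one does, and inactive in these assays if neither does. Credit the microsatellite only if removing it reduces induction.
6. Deplete endogenous EWS/FLI in Ewing sarcoma cells and rescue with members of each class, including the intended bait. Use RNA sequencing to compare the fraction of targets restored, and the size and direction of changes, with wild-type rescue, which is itself incomplete. Test colony formation separately if she wants to discuss transformation.

The bait should fail on both reporters and in rescue. Evidence for this discrepancy is narrow and its frequency is unknown, so her three candidates may all qualify. The isolated repeat alone cannot establish that.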